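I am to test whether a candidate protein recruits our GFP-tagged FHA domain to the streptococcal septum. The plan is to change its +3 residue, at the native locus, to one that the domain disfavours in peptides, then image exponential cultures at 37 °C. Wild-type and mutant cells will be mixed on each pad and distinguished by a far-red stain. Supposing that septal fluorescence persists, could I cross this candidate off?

The usual worry would be drift in illumination between samples, but both strains will share every field.

What bothers me more is that a rule learned from fragments is being used to disconnect a whole protein. A complete partner may be held at more than one place, or may simply offer more binding sites than anything else nearby. In either case, spoiling the favoured sequence could leave plenty of binding.

My candidate would keep its threonine, its other surfaces and presumably its abundance. It could therefore be the real recruiter and still give a bright septum, and I would discard the right protein.

In cells, neither +3 nor the local phosphopeptide alone sets an FHA sensor's target. Even replacing −2 through +3 can merely weaken recruitment, so persistence would exclude nothing. I will change the phosphorylated threonine to alanine, check cell shape in our medium, and see whether localization disappears.

If it does, I can ask why this protein wins. I will model the domain against the whole phosphorylated candidate, pick contacts outside the motif, and mutate them in the substrate, the sensor and both. Any dimming counts only with phosphorylation and sensor levels unchanged and no bright aggregates. I will also try FHA domains with different peptide preferences. If they all follow this protein, I should suspect that it supplies most of the accessible phosphothreonine.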